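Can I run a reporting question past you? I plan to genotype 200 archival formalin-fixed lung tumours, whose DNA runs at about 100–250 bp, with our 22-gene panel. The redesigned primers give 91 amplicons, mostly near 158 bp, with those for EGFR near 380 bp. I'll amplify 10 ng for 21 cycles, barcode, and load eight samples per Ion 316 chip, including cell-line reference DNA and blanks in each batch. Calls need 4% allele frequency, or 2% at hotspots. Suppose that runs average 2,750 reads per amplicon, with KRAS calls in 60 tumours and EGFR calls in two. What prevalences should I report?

I'll follow a mutant molecule from the block to the call. It emerges from extraction as a fragment of roughly 100–250 bp, and it can only amplify if both primer sites lie on the same piece. Ten nanograms is about 3,000 haploid genome copies. A useful minority should span 158 bp, but almost none will span 380 bp. The EGFR sequence is therefore in the tube, yet nearly all of it gets left behind at the first PCR. Any rare long survivors would sample the alleles erratically and could magnify fixation damage or contamination.

Next I consider whether sharing the chip starves the targets of reads. Eight samples with 91 amplicons at 2,750 reads require about two million reads, which is reasonable for a 316 chip. At that depth a 2% variant gives about 55 reads, so pooling is not the main problem. But the average can look excellent while the EGFR amplicons have almost no reads, because the short products fill the chip.

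Would the controls warn me? Intact cell-line DNA can supply 380 bp templates, so it could pass while the tumours fail, and the blanks would remain clean. A tumour with no EGFR coverage would then produce no call and be mistaken for wild type. Two calls in 200 is also well below the roughly 10–15% usual in Western lung adenocarcinoma series, although histology and ancestry matter.

I would report KRAS as 60 of 200, or 30%, provided its short amplicons have adequate coverage in each tumour, removing failures from the denominator. I would report EGFR prevalence as not determined, since 1% would probably be a severe underestimate. Check EGFR depth tumour by tumour, then retest all 200, including the two positives, with amplicons of roughly 80–120 bp and a similarly fragmented reference DNA.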